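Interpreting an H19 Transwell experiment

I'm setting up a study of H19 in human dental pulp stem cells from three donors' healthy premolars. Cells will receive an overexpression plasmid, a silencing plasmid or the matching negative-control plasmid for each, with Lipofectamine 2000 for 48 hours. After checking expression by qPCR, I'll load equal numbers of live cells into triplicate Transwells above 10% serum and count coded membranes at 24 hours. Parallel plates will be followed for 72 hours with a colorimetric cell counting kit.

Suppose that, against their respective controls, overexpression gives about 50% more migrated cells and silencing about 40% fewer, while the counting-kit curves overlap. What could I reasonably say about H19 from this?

A Transwell count depends on how many viable cells are loaded, how readily they cross and how much they multiply or die during the assay. The first consideration is that Lipofectamine 2000 and plasmid DNA can stress primary cells and change their movement. Each construct, however, is compared with a matching plasmid control given the same treatment. To explain the results, residual differences in stress would have to favor migration substantially in one comparison and suppress it in the other, while leaving both sets of counting-kit curves unchanged. With equal numbers of live cells loaded, that is unlikely. Shared stress may shift the baseline, but does not account for opposite effects that follow H19 expression.

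The second consideration is growth masquerading as migration. Cell number alone would have to reach about 1.5 times the control with overexpression and 0.6 times with silencing within 24 hours. Differences that large should be evident over a 72-hour growth curve. The kit measures metabolic reduction, so it could miss a small change in number, but hiding these changes would require nearly exact metabolic compensation in both directions.

Provided qPCR confirms the intended changes and the donors agree in direction, the reasonable conclusion is that H19 promotes migration of human dental pulp stem cells toward serum in vitro. Raising it increases migrated cells by about 50%, and lowering it reduces them by about 40%, without a detectable effect on growth or viability by this kit over 72 hours. The experiment leaves open the molecular mechanism, whether the change is in general motility or directional sensing, and whether it affects pulp repair in vivo.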